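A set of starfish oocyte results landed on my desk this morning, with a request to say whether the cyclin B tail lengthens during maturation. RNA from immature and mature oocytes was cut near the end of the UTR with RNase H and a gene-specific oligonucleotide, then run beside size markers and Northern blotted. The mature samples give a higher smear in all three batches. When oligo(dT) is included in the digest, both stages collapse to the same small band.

Is there any reason to hold back from the plain reading? I would hesitate if I were inferring the order of nucleotide addition from ligation-PCR reads. Those can display a strong uridine signal at the base of the tail that independent libraries fail to support. But these blots detect the RNA fragments themselves, with no adapter or amplification involved, and my claim concerns only their size. There is no library bias to chase.

I'll calibrate migration against the markers, trace each lane, and take the midpoint of the signal as the typical fragment size. Subtracting the size of the oligo(dT)-treated band gives an approximate tail length. I'll do that for both stages in each batch and record the breadth of the smears too, since the tails are heterogeneous.

The shared band after tail removal tells me that the shift comes from the tail and that the UTR fragment is essentially unchanged. I'll write that the cyclin B tail lengthens during maturation and send the estimates along with the blot.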